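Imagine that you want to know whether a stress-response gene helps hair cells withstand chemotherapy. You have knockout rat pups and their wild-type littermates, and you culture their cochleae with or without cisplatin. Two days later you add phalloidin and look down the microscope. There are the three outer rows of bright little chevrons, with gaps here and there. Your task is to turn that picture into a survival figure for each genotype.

That picture forms because phalloidin binds filamentous actin, which is concentrated in the bundle and the plate anchoring it. You are looking at the cell's hat. Usually somebody is wearing it, but cisplatin can decapitate the cell and leave the hat in place. Count hats, and you overestimate the crowd.

How badly? In newborn mouse explants, figure on about seven cells in a hundred. With gentamicin it is about two, which is why bundles alone can do for that drug. These are shaky numbers, and your rats need their own check. If the knockout changes how often remnants linger, you could mistake that for a change in resistance.

So light up the bodies too, using an antibody to myosin VIIa. Choose equal stretches at the same cochlear position, and walk down through the focal planes under every chevron. If it has its own body, score an intact cell. If it has none, score a remnant. Keep a third tally for bodies without chevrons. Within each genotype, divide the treated mean of intact cells by the untreated mean and multiply by one hundred. That tells you what was whole at fixation, though it cannot tell you whether those cells worked.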